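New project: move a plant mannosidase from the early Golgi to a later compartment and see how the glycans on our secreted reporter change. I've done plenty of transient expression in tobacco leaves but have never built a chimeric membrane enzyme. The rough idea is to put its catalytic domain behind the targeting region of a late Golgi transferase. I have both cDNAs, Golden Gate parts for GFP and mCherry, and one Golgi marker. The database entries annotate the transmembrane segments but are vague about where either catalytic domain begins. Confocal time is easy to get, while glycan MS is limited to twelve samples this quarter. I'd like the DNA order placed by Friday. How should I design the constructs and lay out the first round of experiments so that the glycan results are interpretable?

I'd fuse the transferase's cytoplasmic tail, transmembrane segment and stem to the mannosidase catalytic domain, with GFP at the luminal C terminus after a short flexible linker. Find the boundaries using AlphaFold and homolog alignments, cutting in the disordered stretch before each conserved fold.

For Friday, order parts for:

- Two chimeras, retaining about 5 and 20 residues before the mannosidase fold, since leftover stem can carry targeting information.
- Full-length mannosidase with GFP, to separate relocation from overexpression.
- Catalytically dead versions of both chimeras, to reveal effects of Golgi crowding.
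- An mCherry marker for whichever end of the Golgi yours doesn't label.

Use one moderate promoter throughout, infiltrate at an OD600 near 0.1, and image after two to three days. Compare line profiles against each marker, then choose the chimera with the clearest shift, least ER signal and an intact band on a GFP blot. If both stay in the ER, one possibility is that the combined stem is too long or too short for proper folding, even if it matches the native residue count. Image a few more lengths, shorter as well as longer, before using any MS samples.

Spend the MS on four conditions in triplicate: reporter alone, or with full-length enzyme, chimera or dead chimera. Use independent plants, purify reporter from apoplastic fluid around day four, and freeze spares.

Settle the host first, because endogenous mannosidase may process the substrate before it reaches your chimera. Use a knockout or silenced background if possible, where the full-length enzyme doubles as a rescue control. In wild-type leaves, an unchanged profile would be inconclusive.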